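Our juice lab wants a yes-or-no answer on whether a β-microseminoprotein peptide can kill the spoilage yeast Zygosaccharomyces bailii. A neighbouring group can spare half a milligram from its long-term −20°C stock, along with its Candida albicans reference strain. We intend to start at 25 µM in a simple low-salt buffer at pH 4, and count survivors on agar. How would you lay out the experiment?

Best answer: Your whole verdict will rest on one inherited reagent with a long past. Reagents can bind inhibitory traces along the way and keep hold of them in a new solution. A negative result then describes the condition of that vial, though it is easily read as a fact about the target.

For this peptide the known inhibitor is calcium. An inhibited gift would make your yeast look resistant, and if Candida survived as well, you would be tempted to throw the vial away. I don't know how your species responds, so build the check into the first run.

With Candida, stored β-microseminoprotein peptides can show no killing despite low pH and no added calcium, then work once EDTA is present. The explanation is probably trace calcium on the peptide. Give each yeast four treatments, in replicate and at matched pH: buffer, 25 µM EDTA, peptide, and peptide premixed with 25 µM EDTA. Use about 10,000 cells per tube. Four hours at 37°C suits Candida, but validate conditions that your yeast tolerates.

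Because EDTA can inhibit fungi unaided, calculate recoverable killing as 100 × (1 − colonies with the mixture / colonies with EDTA alone). Report a no for these conditions only if the mixture kills Candida and spares your yeast.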